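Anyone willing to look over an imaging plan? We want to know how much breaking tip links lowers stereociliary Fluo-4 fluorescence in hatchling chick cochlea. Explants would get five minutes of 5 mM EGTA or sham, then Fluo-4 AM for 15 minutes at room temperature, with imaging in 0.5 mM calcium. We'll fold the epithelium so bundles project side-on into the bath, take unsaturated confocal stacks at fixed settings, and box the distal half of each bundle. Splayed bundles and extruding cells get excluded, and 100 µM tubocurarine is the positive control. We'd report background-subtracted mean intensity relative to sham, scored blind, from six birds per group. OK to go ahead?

The microscope will count Fluo-4 photons from a box over the distal bundle, and you want the difference between groups to reflect broken tip links. That requires the light to come from stereocilia, the bundles to be comparably sampled, and the EGTA to act mainly by breaking links.

The largest optical risk would be the much bigger, dye-filled cell body contributing light to a thin bundle. Viewed from above, that could dominate the measurement. Your fold puts the bundles side-on against the bath, and the distal box keeps you away from the apical surface, so this is dealt with. Fixed, unsaturated settings and background subtraction make the intensities comparable. Excluding extruding cells removes very bright, calcium-loaded outliers, while excluding splayed bundles avoids boxes that are dim because they contain more empty space. Blind scoring limits bias in those choices, and six birds per group gives you biological replication.

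Five minutes in 5 mM EGTA is a reasonable way to break tip links. Chelation could itself lower the signal, but the EGTA is gone before loading, and imaging in 0.5 mM calcium restores a supply for any channels still open. Substantial link regeneration takes hours, so a 15-minute load should not erase the difference. Tubocurarine shows whether closing off transduction current dims bundles in your preparation, which would make a weak EGTA effect interpretable. The remaining assumption is similar dye content, since Fluo-4 brightness depends on both dye and calcium. However, the AM ester enters across the membrane without needing open transduction channels, and both groups are loaded identically after treatment, so there is little reason to expect a large systematic difference. Converting intensity into calcium concentration would need calibration, but you are asking only for relative fluorescence.

The measurement matches that question, and the plausible artefacts are already covered by the design. Go ahead with the plan as written.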